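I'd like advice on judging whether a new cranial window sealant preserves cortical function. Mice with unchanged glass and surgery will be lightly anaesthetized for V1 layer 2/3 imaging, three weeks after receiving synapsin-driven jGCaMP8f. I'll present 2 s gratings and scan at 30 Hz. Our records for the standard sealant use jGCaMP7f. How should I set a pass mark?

One might fear altered optics, but you are imaging through the same glass.

Look instead at where your idea of healthy comes from. Baselines taken from one population demand its performance of every other. Nursing mice with their pups, for example, bury far fewer marbles than ordinary behavioural norms predict, with nothing wrong. Your jGCaMP7f records would likewise demand too much, and you could reject a perfectly good sealant.

At your settings, expect jGCaMP8f peaks about 0.4 times as high, even though it reports single spikes more strongly. Its transients can crest between frames, and they probably pile up less. An old benchmark of 80% ΔF/F thus becomes roughly 32%. Prepare standard-sealant controls with jGCaMP8f, image them with the same gratings and frame rate, and set your pass mark from their animal-to-animal range.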